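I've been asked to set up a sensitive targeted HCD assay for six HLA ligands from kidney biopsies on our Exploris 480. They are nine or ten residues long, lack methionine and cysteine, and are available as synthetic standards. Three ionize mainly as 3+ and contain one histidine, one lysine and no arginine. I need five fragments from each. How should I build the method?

Most people would worry first about oxidation splitting the signal, but without methionine or cysteine the main culprits are absent.

What concerns me more is that a template would give different ions the same treatment. Anything far from its best conditions then looks weaker than it is. Fixed nuclei suffer this in DNA accessibility mapping: they give poorer promoter signal at the temperature meant for unfixed nuclei than at a hotter one. My inherited setting would be normalized collision energy (NCE) 30, and I could lose the 3+ ligands in scarce tissue.

Those ions have three charges for two basic residues. Such precursors can peak in the mid-teens, roughly ten below their 2+ forms, probably because the surplus proton assists cleavage. I mustn't talk myself up to 22 because I need five fragments, as that many can be abundant at 16.

I'll infuse the standards, sweep 4 to 42 in twos, and take each energy from the fifth strongest fragment at least three residues long, checking that it declines on both sides.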